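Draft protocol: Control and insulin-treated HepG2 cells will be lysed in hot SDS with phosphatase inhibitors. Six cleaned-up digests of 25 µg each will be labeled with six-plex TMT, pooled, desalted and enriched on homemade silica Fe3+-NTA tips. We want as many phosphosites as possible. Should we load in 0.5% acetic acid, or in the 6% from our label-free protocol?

Comments: Dephosphorylation during lysis is unlikely, given the hot detergent and inhibitors. My concern is that small molecules acquire an attachment just before a binding step. Added bulk or greasiness can change what they stick to. Probes for finding a drug's RNA targets, for instance, catch more unrelated RNA when they carry a built-in capture tag, probably through contacts made by the tag or linker.

Your attachment is TMT, and here the known error runs toward weaker capture. Labeled phosphopeptides tend to pass through Fe3+-NTA, and TiO2 too, under conditions that retain unlabeled ones. At 6%, you risk discarding insulin-responsive sites, so choose the milder buffer.

1. Dilute 250 µL of glacial acetic acid to 50 mL with water, giving 0.5% at about pH 3.
2. Equilibrate and load in this, keeping the flow-through and washes.
3. Wash with 1% trifluoroacetic acid in 80% acetonitrile, then loading buffer.
4. Elute with 200 mM ammonium dihydrogen phosphate.
5. Measure recovery by comparing TMT-labeled standards added before and after enrichment.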